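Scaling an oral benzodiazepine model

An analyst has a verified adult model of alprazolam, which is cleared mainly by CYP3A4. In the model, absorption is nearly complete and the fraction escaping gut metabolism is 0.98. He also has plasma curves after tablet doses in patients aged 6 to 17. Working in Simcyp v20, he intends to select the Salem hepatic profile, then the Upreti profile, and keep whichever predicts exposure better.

His plan is sound. Selecting a liver profile in this version does also alter the intestine, since Salem comes with a maturing gut curve and Upreti with no gut ontogeny. When much of an oral dose is metabolised in the gut wall, this can make a reasonable liver function look wrong, and the two organs must be varied independently.

Here, however, the gut removes only 2% of absorbed drug. Oral AUC is proportional to the escaping fraction, Fg, and even doubling intestinal activity would only move Fg from 0.98 to about 0.96. Any substantial difference between his runs therefore comes from the liver.

He can keep the defaults and simulate the patients' ages and doses under each profile. For AUC, Cmax and trough, he calculates FE = predicted/observed and then the absolute average fold error, 10^mean(|log10 FE|). Values up to 2 are acceptable, and values up to 1.25 are good. Laboratories differ on which profile performs best, so he should regress his own FE values on age and choose the profile combining low error with a nearly flat slope.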